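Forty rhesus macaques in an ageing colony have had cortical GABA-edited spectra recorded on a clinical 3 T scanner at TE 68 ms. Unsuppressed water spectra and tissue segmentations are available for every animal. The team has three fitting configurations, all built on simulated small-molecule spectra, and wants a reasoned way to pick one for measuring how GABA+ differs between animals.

Start from what editing lets through. The pulse that edits GABA also edits macromolecules, which in humans supply about half the 3.0 ppm peak. A separate feature of unknown origin can lie at 3.2 ppm, only about 25 Hz away. Calling these G, M and A, any metabolite-only fit satisfies:

G + M + A + noise = fitted GABA + baseline + residual.

The residual can shrink to noise only if M and A move into the other terms. If fitted GABA broadens to take them, each animal's estimate includes its own A, which disturbs the ranking of animals. If the baseline bends upward, GABA+ is probably underestimated. A constrained fit leaves conspicuous peaks but largely keeps A out. Residual size therefore cannot choose the model, and four steps follow.

1. Find where the signals went, which matters most. Superimpose the colony-mean spectrum, components, baseline and residual, separating vendors if you add scanners. Favour fits with no component stretched over 3.2 ppm and no baseline hump at 3.0 ppm.
2. Give M its own term, proportional to exp[−4 ln 2 (Δf/14)²], where Δf is the offset from 3.0 ppm in hertz. Scale it to two protons, keep the baseline stiff and report G + M. It can absorb A too, so look again and expect only modest improvement.
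3. Use the fact that grey matter is richer in GABA than white. Calculate Spearman's correlation between grey matter fraction and water-referenced GABA+, excluding bivariate outliers. Omit tissue correction, which would alter the relationship being tested. If pooling sites, first multiply each configuration's values by the global median over its site median.
4. Resample animals to compare correlations, and distrust a clearly weaker configuration. With forty animals, each is uncertain by about ±0.3, so step 1 will probably decide.

The correlation is only a proxy, and broadening is inferred from fit shapes in young adult humans. Check that your mean macaque spectrum shows the same features.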